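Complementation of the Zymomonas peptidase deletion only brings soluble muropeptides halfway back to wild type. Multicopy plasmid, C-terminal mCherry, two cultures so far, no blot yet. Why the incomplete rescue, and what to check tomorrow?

The likeliest cause is the mCherry fusion impairing activity, folding or localization, though two cultures only give a rough estimate of the rescue.

- Blot for mCherry tomorrow. Little full-length protein or mostly free mCherry suggests poor expression or cleavage. A good band doesn't prove activity, so start an untagged construct anyway.
- Image the cells and plate with and without antibiotic. Many dark or sensitive cells suggest plasmid loss, which calls for fresh transformants and maintained selection.
- Overexpression can itself disturb muropeptides, so include wild type carrying the construct, and use a weaker promoter if its profile shifts.

Repeat with three cultures at matched OD and empty-vector controls. If an untagged single copy under its own promoter also falls short, look for polarity or a second mutation.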